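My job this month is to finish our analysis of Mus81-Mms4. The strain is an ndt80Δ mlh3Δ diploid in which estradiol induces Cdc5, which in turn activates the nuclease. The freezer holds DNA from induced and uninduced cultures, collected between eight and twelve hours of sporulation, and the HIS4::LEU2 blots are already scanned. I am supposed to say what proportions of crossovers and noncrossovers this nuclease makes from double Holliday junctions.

The bands on these blots arise from two sources. Accumulated junctions yield products upon induction, while fresh breaks, which continue throughout the arrest, supply young intermediates and noncrossovers. Activated nuclease probably cuts those intermediates too, displacing noncrossovers that the control still makes. That mechanism is inferred, but it means subtraction could make even-handed cutting look crossover-specific. The existing scans cannot settle this.

Removing Sgs1 throughout meiosis would impair formation of the junctions I care about. Instead, I will repeat the experiment with Rec104 anchor-away. At about seven hours, with 80–85% of cells fully synapsed, I will add 1 µg/mL rapamycin to end breakage. An hour later I will sample, add 4 µM β-estradiol and continue to twelve hours.

My essential control is rapamycin alone, where junctions and both products must hold steady. If they drift, I will check depletion and postpone induction.

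Within the doubly treated culture, I will divide the crossover increase since induction by the noncrossover increase. I expect roughly one, remembering that slow, late noncrossovers can also come from Top3.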